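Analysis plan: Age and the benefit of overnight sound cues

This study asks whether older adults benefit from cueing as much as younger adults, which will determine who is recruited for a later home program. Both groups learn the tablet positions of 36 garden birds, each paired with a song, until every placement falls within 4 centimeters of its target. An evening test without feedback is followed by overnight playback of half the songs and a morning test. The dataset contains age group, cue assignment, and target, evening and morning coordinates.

**Rationale.** The age comparison will rest on overnight movement from each participant's own evening placements. The training tolerance allows people to retain slightly displaced positions, which the songs presumably reactivate. Distance from the target conceals more sideways movement as that displacement grows. A 1-centimeter slip adds a full centimeter of error to a perfect placement, but only about 0.16 centimeters when it runs sideways from a placement 3 centimeters off. A group that starts farther off could therefore appear to benefit less despite equal stabilization. Adjusting for evening error cannot restore the missing direction.

**Item selection.** We will omit birds with evening errors more than two standard deviations above the individual's mean as probable guesses. Retained cued and uncued birds will be matched on evening error.

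**Outcomes.** For target T, evening placement E and morning placement M, the primary outcome is drift, sqrt((Mx − Ex)² + (My − Ey)²). The secondary outcome is error, sqrt((Mx − Tx)² + (My − Ty)²).

**Reference check.** With cue labels hidden, we will require mean drift to fall below mean error for most participants in each age group. Failing that, evening offsets may chiefly reflect response noise, and error will become primary for both groups.

**Main comparison.** Individual benefit will equal mean uncued drift minus mean cued drift. We will test benefits against zero, then estimate the difference between age groups with a confidence interval.

**Guessing.** Morning placements will be fitted with a mixture of a two-dimensional Gaussian and a uniform density of 1/screen area, pooled within age groups if data are sparse. Those more probably belonging to the Gaussian will count as remembered. Cued and uncued rates will be compared with the Gaussian centered on E and again on T.

**Interpretation.** Because drift's greater sensitivity remains provisional, we will report the age comparison on both outcomes and examine whether they agree. Recruitment aimed at preserving existing memories will draw on drift, while any claim of more correct recall will rest on error.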